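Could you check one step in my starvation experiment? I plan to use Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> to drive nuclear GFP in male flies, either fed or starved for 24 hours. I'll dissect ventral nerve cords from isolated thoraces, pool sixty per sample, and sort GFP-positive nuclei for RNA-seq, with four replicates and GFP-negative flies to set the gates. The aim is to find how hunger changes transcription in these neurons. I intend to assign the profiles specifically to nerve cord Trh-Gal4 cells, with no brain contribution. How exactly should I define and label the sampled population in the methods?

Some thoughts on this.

The natural expectation is that tsh-LexA removes the Gal80 cassette in the trunk, leaving Trh-Gal4 free to label nerve cord cells. For brain material to reach your libraries anyway, it would need both a label and a route into the tube. The label is conceivable, because excision is permanent and even brief developmental tsh-LexA activity could release Gal4 in some brain cells. But you are dissecting from isolated thoraces, so those nuclei leave with the head.

Descending brain neurons do leave axons in the cord, which could matter if you were collecting whole tissue or tagged ribosomes. Those axons have no nuclei to sort, though, and their RNA should contribute only trace ambient background. Labelled cells in the gut or other thoracic tissues should likewise be removed when you dissect out the cord. I see no credible route to a meaningful contribution from outside it.

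That leaves the wording. Trh-Gal4 need not match serotonin production cell for cell, and flipping may be incomplete, so naming the population by driver and location, as you propose, is right. Most excision should precede the 24 hour treatment, making it unlikely to differ between groups.

I'm confident you can go ahead as planned. Call them "VNC Trh-Gal4 nuclei" and write: "We profiled GFP-positive nuclei sorted from ventral nerve cords dissected from isolated thoraces of adult males, either fed or starved for 24 hours. Nuclear GFP was driven by Trh-Gal4 in cells in which current or earlier tsh-LexA activity had excised the Gal80 cassette from tub>Gal80> through LexAop-Flp. Brains were physically excluded before nuclear isolation. Sixty cords were pooled per sample, with four replicates per condition, and gates were set using GFP-negative flies."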